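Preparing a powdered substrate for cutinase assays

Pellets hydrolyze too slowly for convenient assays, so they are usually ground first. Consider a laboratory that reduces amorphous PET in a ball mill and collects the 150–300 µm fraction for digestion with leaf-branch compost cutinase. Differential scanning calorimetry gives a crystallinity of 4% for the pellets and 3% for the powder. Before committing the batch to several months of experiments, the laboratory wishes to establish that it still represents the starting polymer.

These two figures cannot settle the question. Besides crystals, PET contains a mobile amorphous fraction (MAF), which is easily hydrolyzed, and a rigid amorphous fraction (RAF), which is more resistant. Grinding can shift polymer from MAF into RAF while crystallinity stays put. The shift is detectable because only mobile material takes part in the glass transition, so its loss makes the heat-capacity step shorter. Recording the transition temperature alone discards this information.

1. Chill pellets in liquid nitrogen before grinding and maintain cooling throughout, as frictional heat is the probable cause. Retain unmilled pellets for comparison.
2. Dry powder and pellets at room temperature. On an instrument calibrated for heat capacity, heat triplicate 5–10 mg specimens from 0 to 300 °C at 10 °C/min. Analyze the first heating, which alone preserves processing history.
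3. Project the glassy and rubbery baselines to the transition midpoint. Divide their separation in W/g by the heating rate in K/s to obtain ΔCp. Exclude relaxation and cold-crystallization peaks from the fits, or use the reversing signal from modulated calorimetry where they overlap.
4. Calculate MAF = ΔCp/(0.405 J/(g·K)). Obtain crystallinity from the melting and cold-crystallization enthalpies as Xc = (ΔHm − |ΔHcc|)/(140 J/g). The remainder is RAF = 1 − Xc − MAF.
5. Accept the powder only when every fraction matches the pellets. A loss of MAF and gain of RAF exceeding measurement uncertainty disqualifies it.

Provisional tolerances are three percentage points for Xc and five for each amorphous fraction. Refine these from replicates, remembering that an error of just 0.02 J/(g·K) moves MAF by five points.

A poorly cooled powder may lose something like half its conversion, although the evidence is limited and particle size may contribute. Calorimetry can also overlook purely superficial damage. Test the tolerances by digesting pre-frozen and uncooled powders from one sieve cut and plotting product release against MAF.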